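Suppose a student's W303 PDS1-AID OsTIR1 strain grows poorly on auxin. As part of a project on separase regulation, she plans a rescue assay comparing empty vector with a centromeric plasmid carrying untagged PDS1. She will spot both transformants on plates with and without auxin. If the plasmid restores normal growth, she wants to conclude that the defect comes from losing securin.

1. Her plasmid carries securin itself. Why does that detail matter?

Untagged Pds1 escapes auxin-induced degradation, so it replaces exactly what was removed. This is ordinary complementation, and its meaning is the same however securin loss disturbs separase.

2. When would rescue in this strain be easy to misread?

The trouble comes when a separase allele rescues and is therefore called more active. In W303 at 25°C, depleted cells have excess separase activity, and esp1-3A helps them while harming pds1Δ cells. Such work needs calibration with extra wild-type ESP1: if that hurts only on auxin, a rescuing allele is probably less active. She is making no claim about a separase allele, so she doesn't need that step.

3. What should she do and conclude?

She should grow both transformants under selection, equalize their densities and spot ten-fold dilutions as planned. If both grow without auxin and only the PDS1 transformant grows well with it, she should attribute the defect to securin loss.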